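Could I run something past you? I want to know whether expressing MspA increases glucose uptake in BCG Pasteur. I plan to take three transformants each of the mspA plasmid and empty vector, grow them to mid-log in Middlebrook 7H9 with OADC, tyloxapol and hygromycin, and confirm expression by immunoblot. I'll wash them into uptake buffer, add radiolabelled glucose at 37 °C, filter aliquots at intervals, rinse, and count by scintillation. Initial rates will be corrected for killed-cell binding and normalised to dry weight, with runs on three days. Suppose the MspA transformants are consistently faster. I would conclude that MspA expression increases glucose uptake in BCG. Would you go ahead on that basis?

The step I would think hardest about is the move from growth medium into uptake buffer. Your cells leave a medium containing glucose, oleate and albumin, spend time in a pellet, and then wait without nutrients. That could lower their energy supply and absolute uptake rate. However, BCG generally tolerates short periods without carbon, and both groups receive the same handling. If the extra porin made cells leakier or more fragile during washing, it would more likely reduce retained label than produce a false increase.

Unlabelled glucose from OADC could dilute the tracer, but washing removes it. Removing tyloxapol may encourage clumping, which would undermine normalisation by optical density or colony counts, whereas dry weight is largely unaffected. Detergent and hygromycin could influence the envelope, but the empty-vector cells meet both too. Three transformants per construct also make a chance envelope mutation an unlikely explanation.

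On the filter, extra counts could represent surface binding or trapped liquid. Rinsing and killed-cell subtraction address these, and a constant background would shift the intercept rather than the slope. Some glucose will be metabolised and lost as carbon dioxide or water, depending on the label, but initial rates limit that loss. Finally, MspA might improve growth and thereby raise demand for glucose. Harvesting at mid-log limits differences in growth phase, and any remaining indirect effect would still be a consequence of expression. It would matter if you claimed that all the extra glucose passes through the pore, which you do not.

I would go ahead as planned. With expression confirmed and consistently faster initial rates, I am fairly confident that the risk of an artefact is low and that you can conclude that MspA expression increases glucose uptake in BCG under these conditions.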